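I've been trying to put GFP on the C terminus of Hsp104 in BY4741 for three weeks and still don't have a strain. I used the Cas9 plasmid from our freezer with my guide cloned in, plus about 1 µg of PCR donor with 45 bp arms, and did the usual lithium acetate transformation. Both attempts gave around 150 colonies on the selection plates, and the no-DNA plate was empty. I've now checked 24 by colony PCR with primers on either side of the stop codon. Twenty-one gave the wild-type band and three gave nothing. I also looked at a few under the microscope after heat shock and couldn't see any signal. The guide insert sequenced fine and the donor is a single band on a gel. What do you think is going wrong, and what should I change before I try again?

My best bet is poor cutting, since selection only demands the plasmid.

1. Transform equal amounts of guide plasmid and empty vector without donor. A working guide gives at least tenfold fewer colonies. If counts match, check whether Cas9 needs galactose, then try two new guides.
2. If it cuts, check whether the tagged allele retains the target, because recutting kills edited cells. Add a silent PAM mutation if so.
3. Check that the cut lies within about 15 bp of the stop codon and between your arms. Otherwise, repair can skip GFP.

First, though, retest the three blanks with a GFP primer and a flanking primer, since the extra 700 bp may have defeated your PCR.

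As a fallback, use a GFP-HIS3MX cassette, or borrow Hsp104-GFP from the BY4741-based GFP collection.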